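An indirect signal may remain at full strength until most of the activity behind it has gone. Some screens for inhibitors of bacterial protein secretion use a reporter gene that dims when secretion stops. Compounds that merely halve secretion can leave it bright, probably because the feedback requires a strong block. A readout that recognises total failure may therefore overlook partial failure.

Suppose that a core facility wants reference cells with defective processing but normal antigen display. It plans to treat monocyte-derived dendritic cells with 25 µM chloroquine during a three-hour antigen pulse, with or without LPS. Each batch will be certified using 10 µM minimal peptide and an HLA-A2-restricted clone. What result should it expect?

The clone corresponds to the reporter, and surface HLA-A2 to secretion, although here the probable reason for insensitivity is saturation by peptide. Expect batches to pass even with impaired display, and so to be mislabelled.

Sparse but direct evidence indicates that this treatment can reduce surface HLA-A2 while sparing the peptide response. Certification should therefore include HLA-A2 staining against vehicle, at matched dose, duration and activation state. A batch with reduced staining cannot be called defective in processing alone. Try 0.25 µM epoxomicin instead, from 30 minutes before the pulse, verifying HLA-A2 and viability. Certify cells given LPS with the antigen separately, because presentation may be proteasome-dependent only under that TLR4 stimulus.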